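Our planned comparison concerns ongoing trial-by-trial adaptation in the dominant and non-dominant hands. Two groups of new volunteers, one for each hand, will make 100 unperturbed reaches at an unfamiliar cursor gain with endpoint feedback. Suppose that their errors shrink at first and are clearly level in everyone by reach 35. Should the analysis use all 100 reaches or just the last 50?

We will use the last 50, because learning clearly ends before them. Adaptation rates are lower early in such sessions, probably because the mapping is still being learned. Including those reaches could make a difference in starting error look like a difference in adaptation between hands.

For each volunteer, we will fit e[t+1] − e[t] = b0 + b1·e[t] to the signed errors from reaches 51 to 100 and take −b1. Since independent noise alone gives approximately one, we will compare these late rates as indices without claiming that they prove correction.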